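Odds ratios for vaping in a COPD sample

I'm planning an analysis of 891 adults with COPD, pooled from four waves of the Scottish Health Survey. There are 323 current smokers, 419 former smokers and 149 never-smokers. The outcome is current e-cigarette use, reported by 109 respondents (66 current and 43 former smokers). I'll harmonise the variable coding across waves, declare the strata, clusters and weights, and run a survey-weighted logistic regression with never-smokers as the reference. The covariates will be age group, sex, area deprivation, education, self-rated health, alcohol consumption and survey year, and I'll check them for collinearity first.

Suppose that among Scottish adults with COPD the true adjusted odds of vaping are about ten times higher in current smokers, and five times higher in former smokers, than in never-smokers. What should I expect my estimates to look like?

Let's imagine that the coding is harmonised, the design is declared and the collinearity checks pass, yet the smoking estimates are absurd. What could those checks have missed? None of them tabulates the outcome against smoking. When we do that, 66 current plus 43 former smokers account for all 109 vapers, leaving none among the 149 never-smokers.

We might have expected merely a sparse reference group, with inflated but finite estimates. Your supposed effects imply that roughly 2.4% of never-smokers vape, or three to four people, so finding none would be unlucky, with a chance of roughly 3%. But that is the sample we have. The observed reference odds are zero, which produces quasi-complete separation: the fit keeps improving as both smoking coefficients grow. Weights cannot create an event, and covariate adjustment cannot remove the problem.

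Would we notice? The software may warn us, but it may also stop at its convergence tolerance and print results. Survey sandwich standard errors can then look deceptively small, giving tight intervals and tiny p-values around arbitrary numbers.

So we should not expect ten and five. Both odds ratios have no finite estimate, and may print in the millions or beyond. We should report never-smokers descriptively as 0 of 149, and fit the model among ever-smokers with former smokers as the reference. That contrast is estimable, at about 2.2 before weighting and adjustment, close to your implied twofold difference. If we need the never-smoker comparison, Firth or weakly informative Bayesian regression gives finite values, but they will be very imprecise and depend heavily on the penalty or prior.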